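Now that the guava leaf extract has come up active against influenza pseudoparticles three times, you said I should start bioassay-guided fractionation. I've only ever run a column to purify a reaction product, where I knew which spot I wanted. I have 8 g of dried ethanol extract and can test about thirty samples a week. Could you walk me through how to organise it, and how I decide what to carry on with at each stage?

Treat the assay as your TLC stain: collect everything and let activity choose what you separate next.

1. Reserve 0.5 g. Suspend the rest in 200 mL of water and extract three times each with equal volumes of hexane, ethyl acetate and butanol. Dry and weigh all four layers.
2. Test those and the crude at three concentrations in duplicate, filling one week. Check the winner for toxicity and against VSV-G pseudoparticles to expose nonspecific effects.
3. Guava is rich in tannins, so retest after polyamide treatment. If activity disappears, decide whether polyphenols interest you.
4. Separate a nonpolar winner on silica with hexane and ethyl acetate. For a polar one, use Sephadex LH-20 with methanol, then 70% acetone. Pool by TLC into eight to ten fractions.
5. Test each at two concentrations beside its parent, then take the best one or two to C18 HPLC. Confirm pure compounds by dose response, MS and NMR.

At each stage, favour fractions whose potency and selectivity improve, and calculate mass divided by IC50 to see where the total activity went. If it vanishes, recombine the fractions proportionally. Restored activity suggests combined effects, while none suggests decomposition or column losses. Always freeze some of every parent.

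If the hexane or ethyl acetate layer wins, consider pheophorbide a, a chlorophyll breakdown product that can block enveloped viruses in traces. It may not affect your assay, so run a dose response with a standard. If it does, quantify it by HPLC at 650 nm and favour fractions more active than their content predicts.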